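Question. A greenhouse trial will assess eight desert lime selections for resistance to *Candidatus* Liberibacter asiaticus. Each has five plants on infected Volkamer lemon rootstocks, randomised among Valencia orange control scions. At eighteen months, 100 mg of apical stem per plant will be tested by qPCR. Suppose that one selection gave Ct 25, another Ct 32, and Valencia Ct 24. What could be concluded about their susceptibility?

Model answer. The trial infers multiplication in one place from a long-lived marker, after months of contact with another place that is rich in it. Such a marker records what has arrived as well as what arose locally, and so exaggerates local activity. Microscopists meet this when dye escapes damaged mitochondria and shines on in other membranes, where its brightness no longer indicates mitochondria.

Here the marker is bacterial DNA. The rootstock probably feeds bacteria into the scion's phloem, and qPCR also detects dead cells. Calling the first selection susceptible and the second partly resistant could therefore undervalue both.

Both contain bacterial DNA in their stems, and both remain unresolved. On infected rootstocks, even apical stems can be positive, occasionally at control levels, in plants with negative leaves and non-transmitting budwood. Neither sampling height nor a stricter cutoff cures this.

Test leaf midribs and flush repeatedly, ideally over two years. Graft two 3–5 cm apical pieces onto healthy sweet orange, and test recipient leaves at 12 and 24 months. Lastly, cut scions to 5 cm above the union and test new leaves 30 days later. Discard for reproducible leaf infection or transmission comparable to Valencia's. If these tests stay negative while Valencia's turn positive, report "apparently resistant, with bacterial DNA in stems" and keep monitoring.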